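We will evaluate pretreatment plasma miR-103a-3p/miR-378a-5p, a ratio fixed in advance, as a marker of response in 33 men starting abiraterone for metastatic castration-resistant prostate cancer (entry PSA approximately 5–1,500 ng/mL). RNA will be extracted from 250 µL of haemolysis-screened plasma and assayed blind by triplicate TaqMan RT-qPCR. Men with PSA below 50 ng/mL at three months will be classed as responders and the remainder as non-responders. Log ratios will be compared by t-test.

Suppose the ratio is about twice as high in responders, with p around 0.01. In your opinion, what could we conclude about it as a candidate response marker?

My first question is what a man must do to count as a responder. Entry PSA spans about 300-fold, yet everyone faces the same cutoff. A man going from 1,500 to 150 ng/mL has a 90% fall and is a non-responder, while one going from 10 to 40 has quadrupled his PSA and is a responder.

Is that distortion large enough to matter? Anyone starting well below 50 can qualify without benefit, whereas anyone starting above 500 needs a fall exceeding 90%. With this spread, I expect baseline PSA to determine much of the classification. Plasma microRNAs can vary with tumour burden, bone involvement and general illness, so a twofold difference could plausibly arise without any relation to abiraterone sensitivity. Fixing the ratio in advance and obtaining a small p value cannot correct what the groups represent.

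I would conclude only that a higher ratio is associated with PSA below 50 ng/mL at three months. It may well mark lower starting disease burden, and this result does not establish it as a response marker. I would plot the ratio against baseline PSA, redefine response as a fall of at least 50% from each man's baseline, and model log three-month PSA against the log ratio, adjusting for log baseline PSA. If the association survives, it merits independent validation, including progression outcomes, although showing that it predicts benefit specifically from abiraterone would need a comparator treatment.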